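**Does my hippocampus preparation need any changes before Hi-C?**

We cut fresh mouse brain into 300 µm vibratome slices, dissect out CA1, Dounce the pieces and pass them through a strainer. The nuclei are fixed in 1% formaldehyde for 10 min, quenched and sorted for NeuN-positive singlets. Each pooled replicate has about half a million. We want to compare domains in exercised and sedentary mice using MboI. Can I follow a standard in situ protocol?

**Best answer:** Yes, you can. Slice thickness matters when MboI has to act inside intact fixed tissue, as when cells must stay in position for later microdissection. Those sections need to be about 10 µm. You homogenize and sort before adding enzyme, so MboI meets individual nuclei in suspension. Keep your 300 µm slices and proceed normally.

1. Pellet the nuclei and hold them in cold Hi-C lysis buffer with protease inhibitors for 15 min. Wash them, and save a small undigested aliquot.
2. Resuspend in 0.5% SDS and incubate at 62°C for 5–10 min to open the chromatin.
3. Dilute, add Triton X-100 to about 1%, and incubate at 37°C for 15 min to sequester the SDS.
4. Add restriction buffer and 100 U of MboI. Digest at 37°C with mixing for 2 h to overnight, heat-inactivate, and save a second aliquot.
5. Fill in the ends using Klenow, biotin-dATP and the other three nucleotides for about an hour at 37°C.
6. Ligate with T4 DNA ligase for 4 h at room temperature, rotating slowly. Save a third aliquot.
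7. Treat the sample and aliquots with proteinase K, reverse the crosslinks and purify the DNA.
8. Run the aliquots side by side on a gel. You want long DNA initially, a lower smear after digestion, and a clear upward shift after ligation.
9. Shear the sample to 300–500 bp and recover the junctions on streptavidin beads. Repair the ends, A-tail, add adapters and amplify with as few cycles as possible.
10. Sequence shallowly to assess valid pairs, duplicates and the intrachromosomal fraction before paying for depth.

Use low-binding tubes and leave a little liquid over each pellet, because small pellets are easily lost. Process exercised and sedentary replicates together so that preparation day does not become confounded with treatment.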